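A treatment that changes how tissue responds to a stimulus can seem to do nothing when that stimulus is absent. Pigment cells cultured alone, for example, lack the hormone normally supplied by their neighbors in skin. An extract that boosts this hormone's action can leave their pigmentation genes unmoved. Add a hormone dose too low to work alone, and the extract's activity appears.

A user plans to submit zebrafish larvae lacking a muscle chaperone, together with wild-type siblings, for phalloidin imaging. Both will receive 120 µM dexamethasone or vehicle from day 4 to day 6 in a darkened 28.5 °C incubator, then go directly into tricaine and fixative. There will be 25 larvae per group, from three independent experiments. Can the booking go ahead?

We would ask for one change. Dexamethasone corresponds to the extract, and muscular effort to the absent hormone. Larvae in an incubator are mostly sedentary, so weakened fibers probably never meet enough force to pull free. Both genotypes could appear healthy, and the chaperone would be written off as unimportant. The missing input is probably physical here, and warming can supply it by stimulating swimming, although heat also stresses proteins directly.

Normal staining after dexamethasone does not establish normal strength, even when atrophy genes confirm that the drug has acted. Immediately before fixation, let half of each group swim at 39 °C for one hour, adding larvae to keep at least 20 per condition. Withhold tricaine until the hour is over, and check that mutants are as active as their siblings. Adjust the duration so that heat alone leaves wild types nearly intact and heat after drug causes mild detachment. Then compare genotypes by blinded counts.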